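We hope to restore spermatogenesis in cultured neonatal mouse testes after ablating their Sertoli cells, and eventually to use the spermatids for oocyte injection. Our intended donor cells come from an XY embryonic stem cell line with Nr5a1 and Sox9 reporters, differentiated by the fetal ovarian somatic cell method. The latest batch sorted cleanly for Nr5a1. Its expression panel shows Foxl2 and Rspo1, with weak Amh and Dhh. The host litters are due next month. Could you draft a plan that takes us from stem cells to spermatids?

Make a fresh batch before committing those litters. Your panel describes ovarian-type cells, and you cannot count on the tubules to convert them. The missing ingredient is the WNT inhibitor IWR1, at 20 μM from day 4.

1. Begin with a 42-hour epiblast-like induction. Afterward, work in supplemented Glasgow's medium with KnockOut Serum Replacement, choosing 10% over 15% if you can.
2. Form aggregates in 14 μM CHIR99021, 50 ng/mL EGF and 1 ng/mL BMP4, and call this day 0. You still need this early WNT activation to induce Nr5a1.
3. Two days later, replace the medium with one containing 3 μM retinoic acid, 1 μM PD0325901, 30 ng/mL Sonic hedgehog, 50 ng/mL EGF and 1 ng/mL BMP4.
4. On day 4, feed with **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**. Reserve a few aggregates without IWR1.
5. Dissociate near day 8 and collect cells that are Nr5a1-high, Sox9-high and PDGFRα-negative. The reserved aggregates should yield almost none.
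6. Verify that Amh and Dhh have risen and Foxl2 and Rspo1 have dropped. Add AMH and PAX8 staining, because the Sox9 reporter also marks supporting-like cells.
7. Inject the sorted cells into the seminiferous tubules, selectively ablate the host Sertoli cells, and maintain the explants for five to seven weeks. Search for spermatids in tubules lined by donor cells.

Follow step 4 exactly. Someone may suggest a BMP blocker because BMP promotes ovarian fate in vivo, but WNT inhibition alone gives functional cells, and you would be making an untested change to the induction medium. More FGF9 is no alternative, and 2 μM IWR1 is far below the dose known to work.

Well-engrafted tissue can yield spermatids, but do not expect mature sperm. Evidence for function is limited and evidence for offspring is very thin, so confirm spermatid production with your own line before scheduling round spermatid injections.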